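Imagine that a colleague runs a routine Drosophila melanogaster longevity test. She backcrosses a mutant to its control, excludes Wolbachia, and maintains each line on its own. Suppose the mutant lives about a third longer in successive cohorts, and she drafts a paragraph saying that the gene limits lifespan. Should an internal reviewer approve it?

Backcrossing and repeating cohorts are standard, but neither equalizes microbes. An infected control can die early every time, making the mutant seem long-lived. Nora virus is the suspected agent, though others are possible.

She should test flies over three weeks old from both lines by Nora RT-qPCR. If either is positive, she should bleach both lines' embryos (3% for 3 minutes, then two rinses), retest and remeasure survival. That is also worth trying first for a negative but unusually short-lived control. Withhold approval until the mutant outlives a clean, healthy control.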